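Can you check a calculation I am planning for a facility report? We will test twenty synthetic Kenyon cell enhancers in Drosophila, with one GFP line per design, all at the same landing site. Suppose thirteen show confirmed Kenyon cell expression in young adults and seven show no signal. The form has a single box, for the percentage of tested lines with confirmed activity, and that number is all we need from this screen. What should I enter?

With those supposed counts, enter 65%, which is thirteen confirmed active lines divided by twenty tested.

Dark lines need further work when you want to declare their enhancers inactive. In this type of fly screen, a line without GFP can also lack Dachshund, the marker used to recognise Kenyon cells. A claim of inactivity therefore requires seeing that the target cells are present and normal, and a line missing both signals is initially inconclusive.

Your form asks only about confirmed activity. Each of the seven adds one to the denominator and nothing to the numerator, whether it would be classed as inactive or inconclusive. Sorting them between those categories cannot change the number, so the ordinary calculation is right.

1. List every line that was examined, once each. Because you have one line per design, there are no duplicate insertions to merge.

2. Apply the same criterion for activity throughout, such as reproducible GFP in Kenyon cells above the background of the landing-site stock.

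3. Count the lines meeting that criterion. In your example, the numerator is thirteen.

4. Count all the tested lines, including every dark one. The denominator is twenty. Dropping the dark lines would inflate the result.

5. Divide and multiply by one hundred, giving 100 × 13 ÷ 20 = 65%.

6. Keep the counts and the age of the flies with your copy of the form, so that someone else can reproduce the figure. A suitable description is "confirmed Kenyon cell activity in young adults in thirteen of twenty lines tested".

This is a conservative success rate, since it gives credit only for activity you have seen. It requires no verdict on why the other lines are dark, and you need no additional staining or crosses to supply it. If the counts come out as you suppose, submit 65%.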